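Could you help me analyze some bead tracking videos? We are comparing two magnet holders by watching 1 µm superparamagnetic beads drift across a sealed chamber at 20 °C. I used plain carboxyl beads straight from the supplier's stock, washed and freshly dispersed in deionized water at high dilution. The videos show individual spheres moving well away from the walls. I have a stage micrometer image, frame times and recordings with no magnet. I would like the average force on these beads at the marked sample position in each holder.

You can use the standard drag calculation. It requires each moving object to be a single bead of known diameter, so the bead surface and liquid deserve a moment's thought. Oligo(dT) beads loaded with RNA can form clusters several micrometers across within minutes in deionized water, even though they remain dispersed in high-salt buffer with SDS. Yours are plain carboxyl beads without RNA, which stay separate in water, as your videos show. Your existing recordings are suitable.

1. Convert pixels to meters using the stage micrometer, and convert frame numbers to seconds.
2. Define the same small region around the marked position for both holders. Magnetic force changes with location, so the regions must match.
3. Track the beads through that region. Apply the usual exclusions for tracks that cross, leave focus or pass close to another bead.
4. Fit position against time for each track. The slope gives its velocity, and averaging many tracks reduces the contribution of Brownian motion.
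5. Calculate the mean velocity in the recordings without a magnet, and subtract it as a vector to remove background drift.
6. Convert each corrected speed v to force using F = 3πηdv. Inertia is negligible at this scale, so magnetic force balances viscous drag. Use η = 0.0010 Pa·s for water at 20 °C and the supplier's mean diameter for d. For a 1 µm bead, every 10 µm/s corresponds to about 0.094 pN.
7. Report the mean force and its uncertainty for each holder, using variation between separate recordings and allowing for uncertainty in diameter and temperature. Some spread between beads is normal because their magnetic content varies.
8. Divide one mean force by the other to compare the holders. Diameter and viscosity cancel, leaving the ratio of mean corrected speeds.

State the bead lot, temperature and measurement position with the result, since the forces apply to those conditions.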